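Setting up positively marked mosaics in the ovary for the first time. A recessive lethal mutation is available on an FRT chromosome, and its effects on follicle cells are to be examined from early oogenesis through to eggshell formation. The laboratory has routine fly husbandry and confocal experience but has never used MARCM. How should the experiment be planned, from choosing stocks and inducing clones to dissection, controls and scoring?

I'd use a ready-made MARCM stock carrying hsFLP, UAS-GFP, tub-Gal4 and tub-Gal80 on the FRT arm matching your mutation.

1. Cross MARCM virgins to mutant males, and to wild-type FRT males for control clones. Keep unshocked siblings and no-FLP females to measure background by stage. Actin-Gal4 may overwhelm Gal80 from stage 6, labelling non-mutant cells, so check your driver too.
2. Shock young, non-balancer daughters in a 37 degree water bath for an hour on two consecutive days.
3. Keep them at 25 degrees with males and fresh yeast. Dissect at 4, 7 and 10 days, since Gal80 must decay and later samples give large stem cell clones.
4. Fix for 15 minutes in 4% formaldehyde, then stain with anti-GFP, DAPI and phalloidin.
5. Score clone frequency, size and phenotype by stage in at least ten females per genotype, checking eggshells in brightfield. For leaky stages, use ubi-GFP loss with twin spots instead. Dissect gently and pipette only after fixation, since damage mimics these clones.

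Scarce mutant clones suggest cell loss, so dissect earlier. Confirm phenotypes by rescue or a second allele.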